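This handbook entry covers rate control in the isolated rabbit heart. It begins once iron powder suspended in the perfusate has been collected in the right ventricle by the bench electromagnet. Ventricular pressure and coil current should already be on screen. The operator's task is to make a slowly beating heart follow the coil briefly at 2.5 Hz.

1. Set square pulses of 50 ms with 350 ms off, because the powder apparently needs time to loosen before striking again.
2. Verify zero current between pulses and use a low-coercivity core, so that the field really disappears.
3. Tolerate some powder escaping. Adding a holding current or cutting the pause short keeps it in place but can stop nearly all pacing.
4. Check that pressure beats follow the pulses, because these timings are only a starting point for rabbit hearts.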